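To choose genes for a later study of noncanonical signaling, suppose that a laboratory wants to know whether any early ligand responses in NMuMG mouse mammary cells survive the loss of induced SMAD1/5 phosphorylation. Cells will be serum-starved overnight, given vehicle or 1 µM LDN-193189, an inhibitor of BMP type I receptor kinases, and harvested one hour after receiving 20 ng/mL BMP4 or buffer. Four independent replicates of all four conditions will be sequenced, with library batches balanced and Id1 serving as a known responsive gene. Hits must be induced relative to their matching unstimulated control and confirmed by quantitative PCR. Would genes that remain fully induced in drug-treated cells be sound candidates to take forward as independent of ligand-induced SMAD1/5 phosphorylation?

BMP4 triggers SMAD1/5 phosphorylation through type I receptors, chiefly ALK3 and ALK6, with ALK2 sometimes contributing. LDN-193189 inhibits these kinases at roughly nanomolar to tens of nanomolar concentrations, so the drug matches the route being tested. Taking 30 nM as a cautious half-inhibitory value, 1 µM leaves about 3 percent of activity. Competition with cellular ATP could raise that somewhat, but this dose ordinarily abolishes detectable BMP-induced phosphorylation, and 20 ng/mL ligand, under a nanomolar, does not compete for the kinase site.

Could a small remnant still induce a gene fully? That gene would have to saturate at a few percent of the normal signal within an hour. Id1 is among the most sensitive direct targets, so meaningful leakage should appear as persistent Id1 induction in the same libraries. Requiring full induction also excludes the partial responses that leakage would most readily produce.

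At 1 µM the drug can affect other kinases and lower basal BMP signaling, which might shift starting expression. However, drug plus ligand is compared with drug plus buffer, so a drug effect alone cannot pass as a ligand response. Blocking the receptor kinases may also remove noncanonical branches that depend on them. That could make the list short or empty, but it would not invalidate the genes that survive.

Chance hits are my remaining concern. With four replicates and about 20 percent variation, a log2 fold change has a standard error near 0.2, so a twofold induction stands about five standard errors above zero. Among roughly 12,000 expressed genes, very few would achieve that by accident both with and without drug, and then pass quantitative PCR. Balanced batches and the one-hour harvest further limit technical and secondary effects.

Genes that remain fully induced would, I am reasonably sure, be sound candidates for independence from ligand-induced SMAD1/5 phosphorylation. The laboratory can proceed with the experiment as designed and take any such genes into the later study.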